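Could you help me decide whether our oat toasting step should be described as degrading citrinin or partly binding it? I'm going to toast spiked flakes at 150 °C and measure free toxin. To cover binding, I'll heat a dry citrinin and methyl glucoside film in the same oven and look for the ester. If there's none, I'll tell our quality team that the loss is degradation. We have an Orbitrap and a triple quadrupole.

Replace the film with starch. Methyl glucoside gives scarcely any identifiable citrinin conjugates, so an empty chromatogram would not rule out binding. Conjugates can form in heated starchy foods, which is reason to check your oats.

First, dry 200 µg citrinin onto 100 mg soluble starch and heat it uncapped at 140 °C for an hour. Add 2 mL water and 100 µL heat-stable α-amylase, and hold at 95 °C for 30 minutes. On the Orbitrap, look for positive ions at 369.1544 and 531.2072. These have shed CO₂ as well as water, so an ester-only search misses them.

Next, try 1 g ground toasted flakes with 4 mL sodium acetate (50 mM, pH 4.9) and 200 µL amylase under the same digestion conditions. Follow with 1 mg amyloglucosidase at 55 °C for 14–16 hours, and monitor 369 on the triple quadrupole.

Pair each digest with unspiked material and with heated material spiked equally just before digestion. Should the late spike give similar signals, try washing out free toxin first. If 369 comes mainly from flakes spiked before toasting, tell the team that some citrinin binds, and give the amount as semiquantitative.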